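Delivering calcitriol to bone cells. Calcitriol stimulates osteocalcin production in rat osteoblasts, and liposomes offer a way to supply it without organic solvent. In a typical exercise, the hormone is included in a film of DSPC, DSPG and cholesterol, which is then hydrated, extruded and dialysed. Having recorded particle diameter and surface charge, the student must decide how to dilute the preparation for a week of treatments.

The main phospholipid largely decides how much hormone remains. Saturated DSPC holds only about 2%, whether the vesicles are negative or positive, so dilutions based on input are roughly fifty times too weak. Unless a stiff bilayer is required, prepare the film with unsaturated DOPC, which holds about 60%. Diameter and surface charge will scarcely reveal the difference. Because these approximate values may shift with the recipe, measure calcitriol by reversed-phase chromatography before extrusion and after dialysis. The final amount divided by the initial amount gives retention, and the final concentration sets the dilutions.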